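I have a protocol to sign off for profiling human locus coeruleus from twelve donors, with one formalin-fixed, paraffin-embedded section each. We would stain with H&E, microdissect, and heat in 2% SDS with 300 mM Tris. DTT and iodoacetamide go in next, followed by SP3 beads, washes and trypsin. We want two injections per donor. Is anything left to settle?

Nothing is purified until after two reactions have run, so everything applied to the tissue gets a chance to interfere with them. I remember that raw, acidic culture fluid can wreck the signal from fluorescent sensor bacteria. Nobody knows the mechanism, but the fluid has to be neutralised before the assay.

My untreated mixture is dye-laden lysate. Reducing and alkylating H&E material at that stage can lose up to 80% of the peptide yield, with eosin the likely culprit. I could use up a donor's only section and not fill two injections.

I can't count on washes after alkylation, so I'm putting SP3 first. Each lysate gets 200 µg of beads and 2.5 volumes of acetonitrile, then two 70% ethanol washes and one of acetonitrile. I'll resuspend in 80 µL of 50 mM ammonium bicarbonate, and then reduce (10 mM DTT), alkylate (20 mM iodoacetamide in darkness) and digest. On spare sections, I'll first confirm that this gives about the unstained yield.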